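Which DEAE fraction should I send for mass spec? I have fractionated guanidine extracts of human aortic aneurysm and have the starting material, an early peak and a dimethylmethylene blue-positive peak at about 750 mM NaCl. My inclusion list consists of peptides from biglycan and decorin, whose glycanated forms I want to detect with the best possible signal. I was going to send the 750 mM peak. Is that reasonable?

Yes, send that peak. High-salt fractions lose signal when the peptide sits on a fragment cut loose from its glycosaminoglycans, as happens to much versican and aggrecan G1 in aneurysms. Your targets are glycanated biglycan and decorin, which carry the very chains that retain them on DEAE. They should be concentrated in the late peak and give severalfold stronger signals than the starting material at the same load. Desalt the pool, deglycosylate it, digest with trypsin and inject equal peptide amounts across your samples.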